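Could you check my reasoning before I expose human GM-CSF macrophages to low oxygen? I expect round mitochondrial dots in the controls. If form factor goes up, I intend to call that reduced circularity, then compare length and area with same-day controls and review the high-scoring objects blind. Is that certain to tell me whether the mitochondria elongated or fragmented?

Buds, unresolved clusters and elongation all lift a dot's form factor above 1, so "reduced circularity" is safe. Your checks are the right first move, but they may not settle the cause, since even changing the threshold can split both clusters and thin bud necks.

Favor elongation if you find longer, smooth tubules, and fission if you find small budded shapes among smaller fragments. If the images support neither, keep your descriptive wording and try live imaging or electron microscopy at that same time point.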